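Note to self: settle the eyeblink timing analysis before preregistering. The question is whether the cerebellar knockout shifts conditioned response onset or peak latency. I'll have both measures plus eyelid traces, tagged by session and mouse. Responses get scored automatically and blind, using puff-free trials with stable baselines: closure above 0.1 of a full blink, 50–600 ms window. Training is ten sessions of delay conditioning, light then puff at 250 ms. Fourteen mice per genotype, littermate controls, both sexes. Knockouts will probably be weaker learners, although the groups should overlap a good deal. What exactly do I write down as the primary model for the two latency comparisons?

Your knockouts will probably differ from controls in response size as well as any timing, so consider whether either latency can feel size. If onset is the moment closure crosses 0.1, it can. Take two responses that start at 100 ms and rise linearly to a peak at 250 ms. One reaching 0.6 crosses your threshold at 125 ms, while one reaching 0.2 crosses at 175 ms. That is a 50 ms delay with identical timing, and blind, automatic scoring would reproduce it faithfully.

Peak latency doesn't move when a trace is simply scaled down, and puff-free trials keep the reflex blink out of it. Still, small responses have less clearly defined maxima, and timing can change as learning progresses, so weaker learning could shift this measure too. Stable baselines deal with partly closed starting positions, while littermates limit background differences.

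Measuring onset relative to each response's own peak removes the scaling artifact. It leaves the possibility that weak responses have a different shape in any mouse, and adjusting for session won't settle that, since equal training needn't produce equal learning. Your expected overlap helps here, because you can compare genotypes at similar amplitudes with little extrapolation. Amplitude should enter both within and between mice, since a good learner's occasional small blink may differ from a poor learner's usual one. Because genotype itself affects amplitude, this estimates a timing difference at comparable response size, which may differ from the knockout's total effect. Word the hypothesis that way.

Keep 0.1 for deciding whether a response occurred, and define onset by extrapolating the line through 20% and 50% of its own peak back to baseline. Then preregister, for each latency, a trial-level linear mixed model with fixed effects of genotype, sex, categorical session, mouse mean amplitude and each trial's deviation from that mean, plus random intercepts for litter, mouse and session within mouse. The primary tests are the two genotype coefficients, with Satterthwaite degrees of freedom and Holm correction.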